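Seeing an RNA gain 28 daltons, you might announce two methyl groups. Yet a 38-dalton propargyl tag on adenosine's N3 gives that mass after gel purification, probably because the ring opens and sheds a carbon. The tag still reacts normally.

Likewise, when DNA repair fragments are amplified, some polymerases probably prime on internal bases resembling the adapter. Software trims those bases, and the read aligns perfectly with a false end. In both cases, handling makes something new that passes inspection.

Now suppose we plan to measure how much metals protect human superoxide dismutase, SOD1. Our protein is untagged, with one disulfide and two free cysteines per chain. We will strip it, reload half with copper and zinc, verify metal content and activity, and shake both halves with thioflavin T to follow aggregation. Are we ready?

We are trusting a reactive treatment to make exactly one change. Such treatments reach other susceptible groups too. Reloading is our gel or polymerase, cysteine our vulnerable site, and activity our reassuring alignment.

Copper can oxidize those cysteines irreversibly while metal content and activity come out full. Reloaded SOD1 can fail to aggregate where cell-metalated protein does, probably because of that oxidation, so we could exaggerate protection.

Before starting, reserve some protein as isolated and measure its metals. Count thiols in all three preparations with maleimide-PEG, which shifts the gel band for each cysteine labeled. Compare aggregation at pH 3 in 1 M guanidine, then strip the reloaded protein again. Credit the metals if thiols survive and aggregation returns. Otherwise, compare as-isolated with metal-free protein.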